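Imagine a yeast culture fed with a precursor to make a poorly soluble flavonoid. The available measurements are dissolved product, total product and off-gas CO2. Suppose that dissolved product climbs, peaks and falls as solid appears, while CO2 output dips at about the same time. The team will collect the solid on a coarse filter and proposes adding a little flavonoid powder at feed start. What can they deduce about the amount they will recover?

Such a peak arises when product accumulates beyond its solubility before precipitation catches up. Total product equals dissolved plus solid product, so moving material into the solid sooner does not in itself increase the total. Seeds can raise the titer only if the cells go on to make more, and a dip that coincides with the peak does not prove that the peak harms them.

Recovery adds a second requirement, which is that the broth must pass through the filter. None of the three measurements reports on that. In bacterial cultures that precipitate a phenolic amide, seeding can erase the peak yet leave the dip and worsen clogging. Whether this yeast behaves similarly has to be measured.

The team should therefore run seeded and unseeded cultures, harvest them together, and immediately time equal volumes through identical filters. They should calculate net titer as total product minus added seed, per liter. If only seeded broth is slow, they should stay unseeded. If both clog, they should try earlier harvest or another separation. If both flow well, seeds need a higher net titer to justify them. Until then, they should omit seeds and filter fresh.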